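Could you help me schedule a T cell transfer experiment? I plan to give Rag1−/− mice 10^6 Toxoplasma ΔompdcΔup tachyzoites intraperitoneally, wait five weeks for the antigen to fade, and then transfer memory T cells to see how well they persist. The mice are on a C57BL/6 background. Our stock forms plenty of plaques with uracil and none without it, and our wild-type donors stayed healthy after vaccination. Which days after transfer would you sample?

Your recipients may not live until the transfer. At that dose in Rag1−/− mice, expect this strain to expand roughly tenfold within two weeks and kill in two to three, without reverting. Your plaque assay checks for revertants, but it misses slow growth on traces of uracil. ΔompdcΔup starts dividing at about 1 µM, whereas cps1-1, which these mice reportedly tolerate, needs around thirty times more.

Compare your stock with cps1-1 before fixing any dates.

1. Filter freshly released tachyzoites of both strains and wash them twice to remove uracil.
2. Infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, then rinse.
3. Give duplicate cultures no uracil or twofold steps from 0.25 to 512 µM.
4. At 32 hours, count parasites in 50 random vacuoles per culture. Do three independent experiments.
5. Plot mean parasites per vacuole against concentration. Mark where growth first exceeds the zero control and where it plateaus, extending the series if needed.

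There is no validated safe cutoff. If growth starts at low micromolar levels, or far below the cps1-1 threshold, assume it will occur in mice. Your design needs antigen production to stop, so I would then switch to cps1-1.

Next, pilot your chosen strain and dose in Rag1−/− and wild-type mice for at least four weeks, and preferably your whole schedule, with humane endpoints. Count extracellular parasites and infected cells through day 12, since early samples miss the rise. Calculate net doublings as log2(recovered/inoculated), and reculture with and without uracil to separate reversion from rescue. Measure serum IFN-γ, IL-12 and IL-10 as well, because a low burden does not guarantee survival.

The evidence behind these expectations is limited, and rescue by host uracil is likely but unproven. Let your pilot decide whether a week-five transfer is feasible.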